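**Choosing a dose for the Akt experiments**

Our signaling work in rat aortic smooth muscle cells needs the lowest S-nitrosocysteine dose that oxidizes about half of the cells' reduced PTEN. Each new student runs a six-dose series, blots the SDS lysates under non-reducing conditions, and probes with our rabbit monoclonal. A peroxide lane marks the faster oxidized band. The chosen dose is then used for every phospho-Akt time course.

The marker lane uses peroxide, but the samples use S-nitrosocysteine, which can produce oxidized PTEN that a monoclonal barely detects. Oxidized/(oxidized + reduced) would then read low, leading you to overdose.

1. Remove any excess alkylator, because it consumes DTT. Divide every lysate, including untreated, into three.
2. Add vehicle, 20 mM ascorbate, or 20 mM DTT for 30 minutes at 25°C. Work in darkness, since light breaks S-nitrosothiols.
3. Quench in non-reducing buffer with 100 mM maleimide to block thiols, and run matched aliquots together.
4. Divide each reduced band by its lane's total-protein stain, since summed PTEN can fall with oxidation.
5. Using vehicle values (R), choose the dose where **100 × (1 − R_dose/R_untreated)** reaches 50. This counts protein that has become invisible.
6. Check that DTT restores every dose to one level, since degradation also removes signal. No recovery with ascorbate supports a disulfide, provided it works on a known S-nitrosothiol.

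The evidence covers one antibody and cell type, so repeat these checks whenever either changes.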